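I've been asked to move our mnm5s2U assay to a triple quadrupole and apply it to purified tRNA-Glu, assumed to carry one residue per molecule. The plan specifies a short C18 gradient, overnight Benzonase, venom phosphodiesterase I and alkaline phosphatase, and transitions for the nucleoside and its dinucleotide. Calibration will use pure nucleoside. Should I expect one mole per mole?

What gives me pause is the pairing of a long reaction with a detector that sees only what I name in advance. A reaction chosen for one bond may alter a sensitive molecule elsewhere, leaving less of the intended form. Radiochemists meet this when they heat amino acid esters to attach fluorine-18. Base can also flip the molecule's handedness, which goes unnoticed without a chiral analysis.

My equivalent of that heating is the digest, and my transition list could be just as blind. I suspect I'll get less than one mole per mole and be tempted to call the tRNA undermodified.

The particular fact I need is that these enzymes can release mnm5s2U partly as an unidentified product 154 Da heavier. It apparently forms as the dinucleotide is cut, so seeing that peak dwindle proves little. A nucleoside spike skips the cutting and could recover perfectly. I can't predict the size of the gap in this preparation.

Before locking the method, I'll scan the entire gradient around m/z 458.1 in positive mode, checking candidates for base fragments and absence from an enzyme-only blank. If the product is there, it gets its own transition beside those from 304.096 and 610.121. I'll count all three, marking the total semiquantitative if I must assume equal responses.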